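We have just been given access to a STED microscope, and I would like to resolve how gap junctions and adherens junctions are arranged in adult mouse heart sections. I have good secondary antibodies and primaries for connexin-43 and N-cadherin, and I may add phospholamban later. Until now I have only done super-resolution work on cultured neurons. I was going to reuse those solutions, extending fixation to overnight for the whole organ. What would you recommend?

Change the fixative before you book the microscope, because extra resolution cannot recover missing label. If your neuron protocol uses glyoxal, it probably includes acetic acid and perhaps ethanol. That works in culture, but in cardiac tissue a fraction of a percent of acid can remove most N-cadherin contrast. Overnight paraformaldehyde is similarly poor.

1. Stir 1.5 mL of 40% glyoxal into 18.5 mL of PBS for every 20 mL needed. Use this 3% solution without additives, and write down its pH.
2. Flush the left ventricle with PBS, follow with fixative, and soak overnight at 4°C.
3. Rinse, then allow successive nights in 15% and 30% sucrose before cryosectioning.
4. Give sections an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20, then block and label.
5. Screen by confocal alongside 15-minute and overnight paraformaldehyde controls, since the evidence for this recipe is narrow. Connexin-43 should neighbor N-cadherin without fully overlapping it.

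Phospholamban may tolerate acid better, but begin without it there too, and treat staining around the cell perimeter as a possible artifact.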